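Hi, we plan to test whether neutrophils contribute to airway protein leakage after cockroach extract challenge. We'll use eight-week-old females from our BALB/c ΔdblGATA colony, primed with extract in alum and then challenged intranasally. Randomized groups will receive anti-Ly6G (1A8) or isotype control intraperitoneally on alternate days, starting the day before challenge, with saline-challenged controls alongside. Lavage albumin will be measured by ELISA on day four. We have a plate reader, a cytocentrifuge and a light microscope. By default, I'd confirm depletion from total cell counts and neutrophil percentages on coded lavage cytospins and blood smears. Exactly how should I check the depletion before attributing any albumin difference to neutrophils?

Your check needs to show that neutrophils were actually missing from the airways when you measured albumin. A familiar problem with 1A8 is that the injected antibody masks Ly6G, making surviving cells disappear from a flow cytometry gate. You are identifying cells by morphology, so masking cannot hide them.

The next concern would be confusing neutrophils with eosinophils. Alum priming and cockroach challenge normally produce abundant airway eosinophils, and mouse eosinophils can have ring-shaped or lobed nuclei that complicate a differential count. Your ΔdblGATA mice essentially lack that lineage, however, so this ambiguity largely disappears. Immature neutrophils released during depletion remain recognizable by their band or ring nuclei and belong in the neutrophil count.

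Percentages alone could mislead you if other populations change, but your total counts allow you to calculate absolute numbers. Likewise, blood depletion need not mean airway depletion, but you are sampling both compartments. Lavage does miss interstitial and marginated cells, although a large fall in both blood and lavage is good evidence that the supply to the lung was reduced.

Depletion can also fade as marrow output rises and the mice develop antibodies against rat IgG. Your course lasts only about five days, with repeated dosing, and 1A8 generally works well in young BALB/c mice. Any substantial rebound should show up in the day-four counts, taken at the same time as your endpoint.

I see little risk of this method falsely reassuring you, so go ahead as planned. Do the usual differential on a few hundred cells per coded, stained slide, multiply the neutrophil fraction by the corresponding total, and compare the challenged 1A8 and isotype groups, with saline animals as the baseline. If absolute neutrophil numbers fall markedly in both compartments, lower albumin would support a neutrophil contribution to leakage in this eosinophil-deficient model.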